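Dear student,

One probe can supply nearly all of a gene's counts in the Flex single-cell RNA assay, although about three target it. Differences in binding or accessibility may be responsible. Genes with fewer working probes consequently look less expressed.

Similarly, when RNA switches are selected by first attaching them to a short complementary strand, those whose folds hide the attachment site get rinsed off. The strongest switch can stay rare throughout. Both methods underrepresent whatever they recover poorly. Now consider your proposal.

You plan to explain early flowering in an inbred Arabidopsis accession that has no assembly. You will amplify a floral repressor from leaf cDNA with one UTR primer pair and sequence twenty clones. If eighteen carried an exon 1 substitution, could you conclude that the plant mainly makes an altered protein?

Your count also follows a single act of recognition, which can shrink one sequence's share and inflate another's. Your primer is the probe or strand, and an intact transcript could be the overlooked molecule. You might blame a form that the plant barely makes.

Duplicated first exons with different 5′ UTRs can amplify so unequally that changing the primer reverses the majority, even in an inbred line. Start with two non-overlapping forward primers, tally about twelve clones from each, and trace disagreements to copies by sequencing the locus and upstream region. To learn which form predominates, use 5′ RACE from a shared exon, which avoids the gene-specific forward primer.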